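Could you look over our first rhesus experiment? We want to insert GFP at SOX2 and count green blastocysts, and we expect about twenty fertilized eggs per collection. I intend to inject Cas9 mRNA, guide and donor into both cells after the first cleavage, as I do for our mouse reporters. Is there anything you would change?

Your injection time comes from mice. In cynomolgus embryos, two-cell injection gives far fewer reporter-positive embryos than zygote injection. That ranking is established at cynomolgus CDX2 and untested in rhesus, but it is the one to start from. Transient POLQ knockdown also adds roughly 25 percentage points to the cynomolgus positive rate, so include it by default. Supplement your mix with CasRx mRNA (100 ng/µl) and four guides matching rhesus POLQ (50 ng/µl each), and inject 1–3 pl into each zygote once you see two pronuclei.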